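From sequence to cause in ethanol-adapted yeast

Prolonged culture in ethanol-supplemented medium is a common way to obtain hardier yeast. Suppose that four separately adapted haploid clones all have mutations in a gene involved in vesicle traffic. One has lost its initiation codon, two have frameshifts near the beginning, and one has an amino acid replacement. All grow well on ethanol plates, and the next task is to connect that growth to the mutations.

Causality is a property of a particular allele, so the allele is what must be tested. Copy the replacement and at least one apparently inactivating change into separate ancestral strains, nucleotide for nucleotide, at the gene's normal position. Preserve the rest of the gene and its regulatory sequence, and match any marker in the control.

Next, spot a tenfold dilution series of each new strain beside its adapted clone and the ancestor. Use the same ethanol medium as in the selection, plus plates without ethanol. Equal growth of the new strain and adapted clone shows that the mutation is sufficient. A backcross provides a separate check and can reveal additional loci when growth is only partly reproduced.

A deletion answers a different question, namely what happens when the gene is absent. The answers often coincide, but a deletion can sensitize cells to a stress that seemingly null alleles help them resist. Shared behavior under heat or in a stress reporter assay offers no guarantee against this. Such reversals are thinly documented, so put the deletion on the same ethanol plates before using it as a substitute.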